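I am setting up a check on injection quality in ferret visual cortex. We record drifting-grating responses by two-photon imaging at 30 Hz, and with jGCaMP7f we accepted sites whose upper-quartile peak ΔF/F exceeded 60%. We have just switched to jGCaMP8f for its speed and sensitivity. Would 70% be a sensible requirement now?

Grating responses arise from spike trains whose fluorescence accumulates, decays and is sampled once per frame. A fast indicator probably accumulates less, and 30 Hz sampling misses its peaks, so 70% could reject good injections. In mouse V1, jGCaMP8f gives around 0.4 times the jGCaMP7f peak (8m about 0.85, 8s about 1.9), even though each has larger single-spike responses. That suggests something nearer 25%, but ferrets need their own ratio. Measure healthy, well-expressing sites with each indicator using identical gratings, frame rate and analysis, rescale by that ratio, and set limits from your jGCaMP8f controls.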